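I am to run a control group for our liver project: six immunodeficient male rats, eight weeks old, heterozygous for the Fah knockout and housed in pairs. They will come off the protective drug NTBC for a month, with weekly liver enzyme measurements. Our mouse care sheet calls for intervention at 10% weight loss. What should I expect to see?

A mouse threshold on a rat cage makes me pause. A limit set where disease moves slowly can act too late where it moves fast. That is probably why weight-guided rescue fails Fah-deficient rats, whose weight poorly reflects liver damage. They need fixed cycles of 7 days at 0.2 mg/L NTBC and 4 days at 5 mg/L.

But there has to be an injury for the scales to miss. Fah deficiency is recessive, and each of my rats has a working copy. They can finish breaking down tyrosine without accumulating the harmful intermediates.

I expect normal growth, normal enzymes and no rescues. I'll stop the drug and weigh them as usual.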